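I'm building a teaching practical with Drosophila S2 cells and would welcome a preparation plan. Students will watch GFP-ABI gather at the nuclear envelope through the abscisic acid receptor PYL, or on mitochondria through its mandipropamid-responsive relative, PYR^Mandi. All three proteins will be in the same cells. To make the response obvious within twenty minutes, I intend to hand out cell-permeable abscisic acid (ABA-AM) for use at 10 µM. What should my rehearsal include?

Your rehearsal should give each receptor the ligand meant for the other. In mammalian cells, micromolar ABA-AM weakly switches on PYR^Mandi as well as activating PYL. Fly cells may or may not behave alike, and a bright nuclear rim would not tell you whether the mitochondria had also responded.

Prepare two transfections, each containing GFP-ABI and just one anchored receptor. Divide each among three wells for solvent, ABA-AM and mandipropamid. Use the classroom concentrations, wait twenty minutes, and measure enrichment at the anchor. Look for any rise above solvent in either mismatched well.

Should ABA-AM bring GFP-ABI to mitochondria, dilution is the first thing to try. Run a series around 200 nM, which is workable in COS-7 cells but is no established cutoff for yours. Check that a beginner could still see the nuclear rim.

Finish with cells containing both receptors, at the expression levels the class will use. Hand out the concentration that clearly lights up the intended structure while leaving the other close to its solvent control.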